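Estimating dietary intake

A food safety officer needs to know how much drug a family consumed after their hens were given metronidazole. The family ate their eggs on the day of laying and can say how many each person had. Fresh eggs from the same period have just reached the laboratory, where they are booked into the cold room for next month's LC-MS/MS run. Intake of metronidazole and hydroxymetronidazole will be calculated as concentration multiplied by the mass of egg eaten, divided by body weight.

The calculation needs the concentration in fresh egg. A month at 4 °C may leave only about two fifths of the metronidazole and a quarter of its metabolite, understating intake up to roughly fourfold. Internal standards added at extraction cannot reveal this loss. Homogenise the eggs on arrival, assay a portion, and freeze single-use aliquots at −20 °C, where both compounds last a month. If refrigeration is unavoidable, choose a method and calibration range that reach the reduced levels, and describe the intake as a likely underestimate. These fractions are too uncertain to correct results, so check retention by reassaying stored portions.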